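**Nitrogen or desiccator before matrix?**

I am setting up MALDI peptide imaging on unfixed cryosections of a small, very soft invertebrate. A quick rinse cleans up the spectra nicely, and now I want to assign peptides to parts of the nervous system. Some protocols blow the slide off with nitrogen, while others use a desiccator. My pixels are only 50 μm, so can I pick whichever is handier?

Either can open cracks that matter at that pixel size. Both create capillary pressure of about 2γ/r, where γ is surface tension and r is pore radius. Even isopropanol gives around 0.4 MPa at a radius of 100 nm, however gently it evaporates.

Ask an electron microscopy facility for its critical point dryer, which gets rid of the liquid–gas boundary altogether. The essential rule is that the section stays wet until it is inside.

After rinsing (ice-cold 150 mM ammonium acetate, 10 s, then pure isopropanol, 30 s), load it under isopropanol. A starting program is a 90 s slow fill with bone-dry liquid CO₂, a 30 s normal fill, a 4 min purge, and 4 min above 1200 psi and 31 °C. Extend the purge if alcohol lingers. Finish with a slow, warm bleed to 550 psi, then vent and add matrix.

Expect fewer cracks, with neuropeptides still localized. The evidence is thin beyond planarians and unquantified even there, so check cracking, signal strength and peptide spreading against conventionally dried neighboring sections.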